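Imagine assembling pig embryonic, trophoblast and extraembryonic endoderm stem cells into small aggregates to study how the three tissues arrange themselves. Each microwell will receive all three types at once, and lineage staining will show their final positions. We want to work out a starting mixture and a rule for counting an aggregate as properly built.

A proper aggregate needs embryonic–trophoblast contact. Endoderm that completely surrounds the embryonic cluster removes that contact while still making a perfect coat. Therefore, score contact and coverage separately.

Excess endoderm can do this in mouse mixtures, though results vary by laboratory and pig cells need their own check. Begin with the mouse amounts of four to five endoderm, five to six embryonic and about fourteen trophoblast cells per microwell. Compare five against ten endoderm cells three times, keeping the rest constant. Retain five unless ten consistently builds more correct aggregates without excluding more trophoblast.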